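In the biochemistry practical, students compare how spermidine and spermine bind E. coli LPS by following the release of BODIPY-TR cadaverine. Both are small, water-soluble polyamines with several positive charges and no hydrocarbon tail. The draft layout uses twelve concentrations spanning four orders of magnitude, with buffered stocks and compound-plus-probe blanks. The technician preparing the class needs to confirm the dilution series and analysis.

1. Keep the broad series and dose toward a plateau. A narrow range at or below the MIC is a precaution for long-tailed monoamines, whose fluorescence can fall at higher doses, probably through quenching in mixed micelles with LPS. These polyamines have no tail with which to form such micelles.
2. Correct for the LPS-plus-probe baseline and inspect the blanks, because direct effects on the dye would distort the response.
3. Fit the complete curves and compare half-maximal molar concentrations. Include the high doses, because they help establish each plateau.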